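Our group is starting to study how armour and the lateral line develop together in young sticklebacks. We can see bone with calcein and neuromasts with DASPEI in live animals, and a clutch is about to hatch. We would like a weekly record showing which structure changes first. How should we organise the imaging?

Neuromast counts come from organs that take up dye, so a staining failure looks like an absence. Repeating DASPEI reportedly causes such failures, which could distort your sequence.

Divide the clutch. Follow plates in one group using only calcein, which tolerates weekly use. From the remainder, take fresh fish each week, give calcein and then DASPEI one or two days later, and retire them after imaging. Infer the sequence by ranking them by plate count.

Support is limited and differs between laboratories, so compare restained fish with newly stained, stage-matched siblings throughout your schedule.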